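X-ray absorption is used to check whether air-sensitive metal complexes have oxidized. For certain lanthanides the main peak cannot say, because both forms put it at nearly the same energy, and chemists must look for a faint shoulder against reference samples. Any readout based on position can confuse substances that coincide.

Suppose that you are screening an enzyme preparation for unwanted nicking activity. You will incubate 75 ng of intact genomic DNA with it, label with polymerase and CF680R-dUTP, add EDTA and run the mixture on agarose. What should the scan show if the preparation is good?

This test also assigns identity by location, so an unrelated substance in the right place will count as a positive. As an intact complex can look oxidized, intact DNA can look nicked: CF680R-dUTP stocks contain fluorescent impurities that migrate with it. Expect a band even from a good preparation, which you might wrongly reject. Here the confusing species can be taken out beforehand.

1. Include buffer-treated DNA, plus no-DNA and no-polymerase controls, all with the full amount of dye.
2. Pass every stopped reaction through a P30 gel-filtration spin column, measure the recovered DNA, and load.
3. Purify again unless the no-DNA and no-polymerase lanes are nearly blank.
4. Subtract the no-polymerase signal, and compare enzyme-treated with buffer-treated DNA per microgram.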